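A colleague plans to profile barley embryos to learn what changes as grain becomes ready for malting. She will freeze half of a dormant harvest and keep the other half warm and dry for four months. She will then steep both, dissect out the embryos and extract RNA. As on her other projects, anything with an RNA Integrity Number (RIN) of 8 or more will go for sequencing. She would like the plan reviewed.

The weak point is the cutoff, which could remove an entire treatment. In at least one red rice, seeds imbibed after 16 weeks of dry afterripening at 30 °C score about two RIN units below dormant seeds, although they germinate fully. Barley may or may not behave this way, so she should find out early.

She should ask the facility now to allow values near 6, then steep and extract a few samples of each lot side by side, saving some powder. If the warm-stored embryos score lower, she should extract the saved powder from both lots by another method, one suited to starchy seeds. Agreement among replicates is no substitute for this step, because an extraction can damage one kind of sample consistently.

With no gap, her threshold stands. It also stands if the other method closes the gap, and that method then serves for every embryo. If the warm-stored lot holds at 6–7 while the dormant lot stays high, she should sequence both with the same kit and input, check coverage along her key transcripts, and report RIN as confounded with dormancy status. I recommend approving the plan with the pilot added.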